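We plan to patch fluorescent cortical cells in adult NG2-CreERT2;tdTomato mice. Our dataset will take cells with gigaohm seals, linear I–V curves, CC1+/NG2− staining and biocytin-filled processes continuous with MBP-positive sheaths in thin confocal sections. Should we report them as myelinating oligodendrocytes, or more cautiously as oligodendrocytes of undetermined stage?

Most people would ask whether the linear curves are just seal leak, but your gigaohm seals make that unlikely.

The subtler issue is naming a stage from traits that other stages share, which misleads whenever an unintended population can meet all the requirements. Premyelinating oligodendrocytes are also linear and CC1+/NG2−. With GCaMP3, which fades as cells mature, they make up most of the visible cells with that profile, even in adults.

They cannot meet your last requirement, however. A cell whose own processes run into sheaths containing myelin basic protein is myelinating, however you found it. Use the first description, give your inclusion criteria in the methods, and analyse the recordings as planned.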